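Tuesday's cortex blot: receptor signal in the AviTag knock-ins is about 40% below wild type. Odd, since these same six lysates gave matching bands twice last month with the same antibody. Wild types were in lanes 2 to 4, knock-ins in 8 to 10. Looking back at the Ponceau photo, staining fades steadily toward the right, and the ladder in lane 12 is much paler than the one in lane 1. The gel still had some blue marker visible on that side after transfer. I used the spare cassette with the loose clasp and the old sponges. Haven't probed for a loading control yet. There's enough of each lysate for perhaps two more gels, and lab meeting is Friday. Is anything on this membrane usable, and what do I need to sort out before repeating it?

The 40% drop is almost certainly uneven transfer, so I can't use this membrane to compare genotypes. The pale right-hand ladder and marker left in the gel point to poor contact from the loose clasp and old sponges, and all the knock-ins were on that side. The blot does show that the receptor is present at the expected size, but that's about all. A loading control or Ponceau normalization won't reliably rescue it, because proteins of different sizes lose transfer efficiency by different amounts.

Before using more lysate, I'll get a cassette that closes firmly, fit new sponges and make fresh, cold transfer buffer. Then I'll test the setup with ladder at both edges and an expendable lysate across the gel. Even Ponceau staining and matching ladders mean I can go ahead. If the fade persists, I'll check the electrodes and buffer level or borrow another tank. If I still have Tuesday's gel, Coomassie should show extra protein left on the right.

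For the repeat, I'll alternate wild types and knock-ins in the central lanes, with equal ladder volumes on either side, and keep last month's load, transfer settings and antibody dilution. I'll thaw the lysates on ice, mix them well and roll out the sandwich carefully. The Ponceau gets photographed before blocking, and I only add antibody if it's even. Then I'll quantify an unsaturated exposure against total protein. One gel is enough for now, leaving the second in reserve.

Testing and transferring on Wednesday, with primary overnight, gives me an image on Thursday. I expect the bands to match again. If the knock-ins are still low on an even membrane, I'll check for degradation during storage, ideally against fresh lysate, before believing a genotype effect.

For Friday, last month's two blots remain my best evidence, and they show comparable receptor levels. I'll present those, add the repeat if it's ready, and log Tuesday's as a failed transfer.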